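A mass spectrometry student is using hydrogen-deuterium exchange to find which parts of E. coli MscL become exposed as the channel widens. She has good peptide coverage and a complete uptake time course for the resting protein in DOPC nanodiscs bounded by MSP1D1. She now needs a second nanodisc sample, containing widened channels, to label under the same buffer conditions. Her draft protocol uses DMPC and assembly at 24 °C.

Make the second sample with DSPC, assembled far below its 55 °C melting point.

Question 1: Why is the draft likely to show little change?

Answer: It assumes that a lipid that forms thin bulk bilayers will flatten the channel in a disc. DMPC discs leave MscL closed, so she would be comparing two resting samples. DSPC favors expansion, perhaps because too few lipids stretch across the scaffold's fixed area.

Question 2: How should she build the replacement?

Answer: She should dissolve DSPC in buffer containing 20 mM cholate and 0.05% DDM, then mix His-tagged MscL, untagged scaffold and lipid in 1:1:80 molar proportions. After 40 minutes at ambient temperature, she strips detergent with beads overnight at 4 °C and isolates discs by nickel affinity.

Question 3: What would show that it worked?

Answer: Peptides around the pore entrance should take up more deuterium than in DOPC. Because the supporting evidence is limited and uptake does not measure pore size, she should also check for DEER distances shifted from the closed prediction. Agreement supports expansion without establishing full opening.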